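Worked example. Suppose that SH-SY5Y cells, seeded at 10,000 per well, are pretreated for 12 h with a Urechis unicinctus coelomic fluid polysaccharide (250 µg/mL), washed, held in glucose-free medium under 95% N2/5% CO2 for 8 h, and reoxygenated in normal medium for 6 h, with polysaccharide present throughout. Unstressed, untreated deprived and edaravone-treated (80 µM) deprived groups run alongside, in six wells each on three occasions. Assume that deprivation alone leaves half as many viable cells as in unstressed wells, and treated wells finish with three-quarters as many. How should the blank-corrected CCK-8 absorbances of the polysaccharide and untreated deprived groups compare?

CCK-8 responds to reduction of WST-8 to a soluble orange formazan, driven by cellular NADH and NADPH through an electron mediator. Blank-corrected absorbance at 450 nm therefore tracks viable cell number, provided that reducing activity per cell is similar and the reading is within the linear range.

Toxicity of the polysaccharide could in principle hide protection. Here, however, the treated wells are stipulated to finish with three-quarters of the unstressed number of viable cells. Any toxicity is already included in that figure and cannot lower the prediction a second time.

Because the polysaccharide remains present, it might also reduce the reagent directly. If it gave no protection at all, treated wells would read about half the unstressed value plus this chemical contribution. Imitating the expected gain would require a signal equal to a quarter of the entire unstressed reading. A polysaccharide has few reducing ends, and at 250 µg/mL in near-neutral medium it is unlikely to supply that much. A cell-free blank containing the preparation would remove any small contribution from colour or impurities.

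Surviving cells could also differ in reducing activity after deprivation. Erasing the difference would require treated cells to be a third less active than untreated survivors. Both groups have had six hours back in glucose-containing medium, and nothing given suggests such a disparity, although modest metabolic differences could shift the exact ratio.

The polysaccharide group should therefore give the higher blank-corrected absorbance, about 1.5 times that of the untreated deprived group, or roughly 75% versus 50% of the unstressed signal. For illustration, an unstressed reading of 1.0 would correspond to about 0.75 and 0.50.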